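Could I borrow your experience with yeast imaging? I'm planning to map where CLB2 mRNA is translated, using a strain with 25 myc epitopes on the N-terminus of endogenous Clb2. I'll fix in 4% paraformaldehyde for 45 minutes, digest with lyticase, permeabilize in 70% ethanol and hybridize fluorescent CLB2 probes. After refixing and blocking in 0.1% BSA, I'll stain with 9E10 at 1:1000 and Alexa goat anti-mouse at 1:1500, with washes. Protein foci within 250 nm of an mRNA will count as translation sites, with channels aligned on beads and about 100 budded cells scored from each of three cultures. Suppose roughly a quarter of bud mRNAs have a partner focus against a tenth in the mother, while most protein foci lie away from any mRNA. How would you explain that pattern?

I start with what the tag reveals. The myc epitopes emerge first from the ribosome, so nascent chains can mark their mRNA, but they also remain on finished Clb2. I would therefore expect many protein foci away from any transcript.

Could some spots simply be stuck antibody? They could, particularly with light blocking, but evenly scattered background gives each mRNA the same chance of a false partner in either compartment. That would dilute the contrast. To create it, sticking would need to be roughly three times denser in buds, and I see little reason to expect that. An untagged strain would establish the background level.

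I then wonder whether chance pairing with finished protein really cancels, since buds are smaller and rich in CLB2 mRNA. Scoring per mRNA handles transcript abundance, so what matters is the local density of protein foci. A 250 nm radius encloses about 0.065 cubic micrometres, so one focus per cubic micrometre gives roughly 6% accidental pairing. That could account for a good part of the mother's tenth, but reaching a quarter would take over four per cubic micrometre in the bud. Mature Clb2 accumulates mainly in the nucleus, which stays in the mother until anaphase, so such a bud excess seems unlikely. I would score in three dimensions, since projection adds more false partners in the thicker mother, and estimate chance by shifting one channel within each compartment.

My reading is that CLB2 mRNA is preferentially translated in the bud, with a larger share of transcripts carrying nascent chains there, while the unpartnered foci are mostly released Clb2 plus some background. I would treat the 2.5-fold difference as approximate enrichment of detectable translation sites, since lightly loaded transcripts can be missed. Loss of the bud excess after a brief glucose withdrawal, which lets ribosomes run off, would be useful confirmation.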